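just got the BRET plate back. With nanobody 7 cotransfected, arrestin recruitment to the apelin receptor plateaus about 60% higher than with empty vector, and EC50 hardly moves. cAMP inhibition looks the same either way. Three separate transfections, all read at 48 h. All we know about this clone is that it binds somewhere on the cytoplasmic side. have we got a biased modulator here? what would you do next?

Possibly, but these data don't establish bias yet. Three transfections make the increase credible, but I'd first suspect that the nanobody changes how much receptor reaches the surface over 48 h. Arrestin recruitment tracks receptor availability closely, whereas cAMP inhibition is amplified and can already be at its ceiling.

I'd work through the possibilities in this order:

- Expression may have changed. Measure surface receptor by flow cytometry or ELISA, and compare raw donor luminescence and directly excited acceptor fluorescence. Use an irrelevant nanobody as the control, since empty vector doesn't impose the same expression burden. If levels differ, titrate receptor DNA and compare at matched surface expression and donor to acceptor ratio.
- Receptor reserve may hide an equal boost to G protein signaling. Repeat cAMP with three to ten times less receptor DNA or, better, measure Gi dissociation by BRET, using TRUPATH for example.
- The nanobody may alter BRET geometry. A cytoplasmic binder could reposition a tail-mounted donor and raise the signal without recruiting more arrestin. Test this with untagged receptor and bystander BRET between arrestin and a plasma membrane marker.
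- It may really favor arrestin, perhaps by promoting receptor phosphorylation or stabilizing the complex. That effect should survive all the checks above and grow with nanobody dose.

Start with the raw donor counts you already have. Then run one experiment with three nanobody DNA doses at constant total DNA, splitting each transfection between surface staining, bystander recruitment and Gi activation. Use the same receptor construct throughout, include a vehicle baseline, and record kinetics for about 30 minutes, because slower internalization can change an endpoint reading.

If arrestin still rises at matched surface receptor while Gi activation doesn't, you have good evidence for a biased modulator. Fit an operational model to quantify it, and check a second agonist such as Elabela. If expression explains everything, you may still have a useful receptor chaperone, and brief inducible expression would help reveal any direct effect.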